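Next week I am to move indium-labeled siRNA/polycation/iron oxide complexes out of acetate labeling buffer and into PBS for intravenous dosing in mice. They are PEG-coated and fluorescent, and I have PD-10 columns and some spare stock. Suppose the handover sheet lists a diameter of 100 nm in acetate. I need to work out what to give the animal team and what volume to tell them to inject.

That diameter belongs to the sample in acetate, before my column. With nonradioactive indium on one PEG-coated iron oxide platform, the PBS pool from a PD-10 contains a second population of micron dimensions. I should expect it in mine, and I don't want to risk it lodging in the lungs.

Would PBS be to blame? Possibly, through weaker charge repulsion, though resin contact, dilution or simply elapsed time could also explain it. My next step is the same whichever it is.

I'll put the pooled fractions through a sterile 0.22 µm PVDF filter. That clears the large population, leaves particles near 80 nm, and costs about 20% of what I load.

I also can't copy the stock concentration onto the vial, since the entire process may reduce it around twentyfold. I'll make standards from the spare stock and read the filtrate's fluorescence against them. Each volume will be dose per kilogram times body mass over that concentration. After checking the volume limit and any activity requirement, I'll hand over the filtrate with its own measured concentration on the label.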